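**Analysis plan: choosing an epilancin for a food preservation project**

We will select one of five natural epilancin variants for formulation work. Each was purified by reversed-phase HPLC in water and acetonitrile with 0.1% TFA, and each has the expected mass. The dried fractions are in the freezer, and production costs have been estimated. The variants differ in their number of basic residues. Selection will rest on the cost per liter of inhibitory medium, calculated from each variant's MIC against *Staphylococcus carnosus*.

Most people would begin by dissolving the powders in water and ranking their MICs. However, trifluoroacetate remains on these peptides after drying and can make them look much weaker, even at levels harmless to bacteria. Unequal carryover could therefore decide our selection, and correcting for salt mass would not prevent that.

All five variants will be treated identically over four to five days.

1. We will reserve a little of each, then dissolve the rest in 2 mM HCl at about 3 mL per mg.
2. We will freeze the solutions in liquid nitrogen and lyophilize overnight, completing at least three rounds with fresh acid.
3. Only then will we dissolve them in sterile water and measure concentrations.
4. We will verify integrity by mass spectrometry and trifluoroacetate removal by ion chromatography.
5. We will measure replicate MICs and multiply each, in µM, by the cost per µmol.

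The evidence comes from epilancin 15X, so we will also test the reserved material at matched molarity. A single twofold MIC difference will not decide the selection.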